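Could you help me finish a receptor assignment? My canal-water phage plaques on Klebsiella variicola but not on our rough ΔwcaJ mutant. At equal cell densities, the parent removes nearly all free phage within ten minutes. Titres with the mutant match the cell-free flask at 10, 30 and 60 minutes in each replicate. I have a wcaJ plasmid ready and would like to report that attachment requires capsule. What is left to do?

A hasty report based on lost plaques alone could mistake a later block in infection for failed attachment. You measured attachment itself, and your reading is sound.

Rough mutants become hard to interpret when they still bind phage. Some, even ΔwcaJ, retain large polysaccharide and adsorb most particles within an hour, which can pass for a second receptor. That calls for a polysaccharide gel and a comparison of different mutants. Reports of the effect are mixed, so each strain needs checking with a late sample. Yours is still at background at 60 minutes, leaving no residual binding to explain, and you can proceed without the extraction.

Introduce the wcaJ plasmid and, separately, the empty vector. Repeat the assay beside the parent at matched densities, ending productive infections before progeny emerge. Express adsorption as 100 × (1 − free titre / cell-free titre at the same time), and plate dilutions for individual plaques. If the gene restores binding and plaques while the vector does not, report that this phage requires capsule to attach to this host.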